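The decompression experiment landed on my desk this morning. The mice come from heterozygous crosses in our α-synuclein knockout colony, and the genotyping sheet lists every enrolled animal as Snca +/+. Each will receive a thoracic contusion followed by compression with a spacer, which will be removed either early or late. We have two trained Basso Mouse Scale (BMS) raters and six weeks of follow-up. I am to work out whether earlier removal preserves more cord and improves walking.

I should run the standard drug-free BMS comparison and examine the tissue alongside it. The colony's name made me pause, because constitutive Snca knockouts can score poorly after contusion even when more of their axons survive. Injury probably exposes a weakness in dopamine drive that they had previously compensated for. If I were comparing knockouts with controls, I would score both before and 15 minutes after a D1/D5 agonist. But all my animals have two normal copies of the gene, and the groups differ only in surgical timing. I have no reason to add that challenge.

Here is what I'll do.

1. I'll randomize mice to early or late removal within sex and litter, and write down the acceptable impact force and displacement before surgery begins.
2. I'll keep anaesthetic exposure, pain relief and bladder care matched, and code the cages so that the raters cannot identify the groups.
3. I'll accustom the mice to the open field and obtain baseline scores. The same two raters will then watch each animal for four minutes on days 1 and 3, and weekly from day 7 to day 42.
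4. I'll average the two hindlimbs at each visit and also record whether the mouse achieves plantar stepping, which begins at a score of 4.
5. I'll fit a mixed model with timing group, day, their interaction and sex, allowing for repeated observations of each mouse. My main estimate will be the final difference between groups, with its confidence interval.
6. I'll measure spared white matter and count axons and neurons on coded sections out to about 600 µm on either side of the epicentre, since counts can differ when area does not.

If the early group walks better, I'll report better functional recovery. If it also retains more axons and neurons, I'll conclude that earlier decompression protected the cord.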